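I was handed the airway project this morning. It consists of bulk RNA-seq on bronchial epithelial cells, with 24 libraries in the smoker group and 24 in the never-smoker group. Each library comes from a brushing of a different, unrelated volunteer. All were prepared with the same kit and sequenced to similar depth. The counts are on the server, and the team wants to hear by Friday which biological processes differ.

My first decision is how to build the null for GSEA. I remember that permuting phenotypes goes wrong when replicates are almost copies of each other, as wells of one epithelial line can be. With dispersion around 0.01 or less, highly expressed genes get outsized signal-to-noise scores that vanish on shuffling, and unremarkable sets come out significant. That would send me to a preranked analysis.

These libraries, though, come from 48 unrelated people. I expect dispersions of roughly 0.2, where the score stops depending much on abundance beyond a few tens of reads. The cause of the trouble is missing, and my routine edgeR fit will give me the actual values anyway.

So I will proceed normally. I will normalize by median of ratios, rank by (μ1 − μ2)/(σ1 + σ2), permute the smoking labels 1,000 times, and report false discovery rates with the leading-edge genes. Permuting people also preserves the correlation between genes, which I would lose for no good reason by permuting gene sets.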